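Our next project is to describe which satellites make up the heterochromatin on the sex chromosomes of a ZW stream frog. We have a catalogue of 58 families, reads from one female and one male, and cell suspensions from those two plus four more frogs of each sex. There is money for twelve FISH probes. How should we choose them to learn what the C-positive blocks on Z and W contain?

Most people would sort by female/male abundance and label the top twelve. That finds repeats concentrated on W with few copies elsewhere, but it could leave out important parts of your blocks. The ratio compares whole-genome totals. A family can occupy different arms of Z and W without any bias, and shared autosomal copies can bring a family with a large W cluster and a small Z cluster close to 1. Even first place can go to an autosomal polymorphism. We know each case mostly through one family in Physalaemus ephippifer, so use a small first round to see what holds in your frog.

1. Choose the highest-ratio family and three highly or moderately abundant families with ratios near 1. Count the most abundant families as candidates, accepting that they may be dispersed or lie on all centromeres.

2. Hybridize all four to several frogs of each sex. Include the two sequenced animals, since their chromosomes can reveal an autosomal difference behind a high ratio.

3. Record the arm, position relative to the C-bands, and strength of every signal on Z and W. Call a difference real when it recurs across animals.

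4. Queue the other biased families, starting with the most abundant female-biased and the most abundant male-biased one. These can label both sex chromosomes, with an extra site on some Z chromosomes.

5. Keep rare families with a ratio of at least 2 or no male reads further down that queue. They supply W-exclusive probes in the fish Megaleporinus macrocephalus, though their worth in frogs is an open question.

The ideal division of probes has not been worked out, so let the first four guide the other eight. If only the biased probe separates Z from W, map more biased families next while keeping the others eligible. If an unbiased probe does so consistently, or the top hit is autosomal, set aside a substantial share for highly and moderately abundant families regardless of ratio.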